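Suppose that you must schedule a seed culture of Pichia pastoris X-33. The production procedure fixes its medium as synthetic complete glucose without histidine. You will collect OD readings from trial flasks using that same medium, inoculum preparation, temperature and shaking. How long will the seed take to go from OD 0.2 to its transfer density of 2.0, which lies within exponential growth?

Most people would simply fit the trial curves, and here that is correct. After a lag L, biomass increases in proportion to itself, so d(OD)/dt = μ × OD. Integrating gives ln(OD/0.2) = μ(t − L), so transfer comes at t = L + ln(10)/μ.

Omitting histidine from this medium does slow X-33. That would call for supplementation if you were measuring its capability, and a wild-type reference would require its ancestor Y-11430. Your seed, however, will experience the same slowdown as the trials. Fit L and μ unsupplemented, and schedule from those.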